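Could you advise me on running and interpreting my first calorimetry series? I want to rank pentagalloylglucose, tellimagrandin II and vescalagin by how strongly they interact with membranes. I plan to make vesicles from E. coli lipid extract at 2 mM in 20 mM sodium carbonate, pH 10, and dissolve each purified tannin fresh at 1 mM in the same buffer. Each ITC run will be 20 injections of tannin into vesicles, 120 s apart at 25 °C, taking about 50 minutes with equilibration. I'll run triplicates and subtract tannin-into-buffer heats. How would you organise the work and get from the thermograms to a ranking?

The pH 10 buffer is what stops me. Galloyl phenols have pKa values of roughly 8, so your tannins will be largely phenolates, which oxidise in air within minutes, and their esters will also start to hydrolyse. Would fresh solutions save you? Not when each sits in the syringe for 50 minutes. The blank won't either, because it cannot restore the lost compound, and lipid may change the reaction heats. Even intact tannin would be a polyanion repelled by these anionic vesicles. You would be ranking three changing mixtures, perhaps quite reproducibly.

I'd switch to degassed 20 mM phosphate at about pH 6.5, and check by HPLC that each tannin survives an hour. Then use one vesicle batch, match the buffers exactly and interleave your triplicates. Integrate the peaks, discard the first injection, subtract the blanks and plot heat per mole of tannin against the tannin-to-lipid ratio. Where curvature allows, fit one binding or partition model throughout and rank by the apparent constant. Report enthalpy separately, since more heat needn't mean tighter binding.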